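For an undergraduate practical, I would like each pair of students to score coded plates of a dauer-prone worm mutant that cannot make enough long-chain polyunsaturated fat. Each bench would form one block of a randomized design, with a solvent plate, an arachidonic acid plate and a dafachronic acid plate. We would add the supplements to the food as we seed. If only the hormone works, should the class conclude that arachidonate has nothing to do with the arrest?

No. That is exactly the pattern daf-7;fat-3 worms give with 50 µM free arachidonic acid in their food, and yet the same amount of methyl arachidonate makes fewer of them become dauers. The acid is perhaps lost from the lawn before they eat it. Coding and randomizing will not protect you, because every bench would receive the same misleading reagent. The hormone plate shows only that the animals are capable of being rescued.

Use the ester for the lipid treatment. For a plate holding 10 mL of agar, add 5 µL of a 100 mM ethanol stock to the bacteria at the last moment, and match the ethanol on the other plates. With daf-7;fat-3, use 13 µM cholesterol and 90 nM Δ7-dafachronic acid, and start 80–100 eggs per plate at 20°C, 72 hours before class.

If you can afford a fourth plate per bench, keep the free acid so that students can compare the forms. If you are limited to three, give its place to methyl arachidonate.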